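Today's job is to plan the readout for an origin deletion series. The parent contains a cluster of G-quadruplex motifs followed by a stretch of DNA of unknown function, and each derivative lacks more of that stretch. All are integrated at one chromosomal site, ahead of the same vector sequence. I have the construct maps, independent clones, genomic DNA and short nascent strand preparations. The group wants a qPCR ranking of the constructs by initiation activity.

A quick ranking with one vector primer pair could put the shortest construct first just because its amplicon is nearest the motifs. My instinct is that kilobase strands should cover all these positions equally, but that is wrong. An amplicon samples one point on a peak, and moving it by less than 200 bp can change the signal about twofold. What I must hold constant is the distance from motif to amplicon.

First, I will mark the 3′ end of the last required G4 as zero on each map and count downstream along the G-rich strand.

Second, I will choose one distance, D, at which every construct allows an insert-specific amplicon, always measuring to the midpoint. About 330 bp is workable, though it is not a known optimum.

Third, I will note the length L between the G4 and the shared vector sequence, and centre the amplicon D − L bp into the vector. Every 100 bp deleted sends the amplicon 100 bp further along. The final distances should agree within about 20 bp.

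Fourth, because the primers now differ, I will calibrate each pair on genomic DNA from the corresponding line. I will express enrichment relative to a strong endogenous origin in the same preparation, account for copy number, and take background about 5 kb away.

Fifth, I will run every pair on every construct containing its target, in at least two independent clones, and plot enrichment against distance from the G4. Overlapping profiles suggest equal strength, while a consistent gap at several matched distances supports a real change.

All this assumes that initiation stays anchored to the motifs. If a profile shifts or broadens, I will not rank it from one point. Replication timing offers a useful but imperfect check. The twofold figure is thinly supported, so I will let my own profiles show the slope and apply no correction factor.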